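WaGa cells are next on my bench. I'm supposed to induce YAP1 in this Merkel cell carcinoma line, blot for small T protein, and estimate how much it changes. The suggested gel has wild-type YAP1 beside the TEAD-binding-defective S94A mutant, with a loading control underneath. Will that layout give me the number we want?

Mutant YAP1 raises small T protein in WaGa, although that's only been judged by eye, so I can't say by how much. A raised reference band would exaggerate any wild-type decrease, or suggest one where there is none. I need induced GFP in the same vector on that gel. Dividing each construct's loading-corrected signal by GFP's, across biological replicates, will also show me how far the mutant moves. I'll keep S94A to test the need for TEAD binding, and take my estimate from wild type versus GFP.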